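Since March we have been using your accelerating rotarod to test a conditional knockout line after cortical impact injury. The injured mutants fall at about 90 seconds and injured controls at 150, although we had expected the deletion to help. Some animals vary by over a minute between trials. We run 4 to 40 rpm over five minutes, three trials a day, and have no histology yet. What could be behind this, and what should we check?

My first suspicion is that the mutants perform worse even without injury, although the deletion could really worsen recovery. I'd check in this order:

1. Compare pre-injury scores, shams and body weights. Include Cre-only controls, with matched tamoxifen if used. A similar gap in shams points to a baseline deficit.
2. Reduce the variability, which often reflects incomplete training, jumping or clinging. Pretrain for three days, rest mice 15 minutes between trials, end trials at one full passive rotation, and analyse daily means.
3. Check whether genotypes were balanced across surgery dates, sex and testers since March.
4. Measure lesion volume blind and confirm the deletion. Larger lesions after matched impacts would suggest that the gene is protective.

If rotarod remains noisy, beam foot faults are a good alternative for one-sided deficits.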